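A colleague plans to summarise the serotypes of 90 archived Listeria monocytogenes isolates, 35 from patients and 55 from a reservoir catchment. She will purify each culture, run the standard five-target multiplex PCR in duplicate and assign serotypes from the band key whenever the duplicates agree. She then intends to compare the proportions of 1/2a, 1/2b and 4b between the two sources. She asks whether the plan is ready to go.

The plan needs one important addition, which is independent confirmation of the 1/2b profiles. Serotype 4b strains of ST782 lack LMOf2365_1900, and some 1/2a strains lack lmo0737 while carrying LMOf2365_2059. Both give prs plus LMOf2365_2059 alone, so her duplicates would agree on the wrong serotype. Such strains are known from US patients and surface water. The share of 1/2b profiles affected is unsettled, but each one would inflate her 1/2b count and could hide a member of the hypervirulent clonal complex 2.

I recommend the following changes.

1. Keep separate columns for PCR profile and serotype, with every 1/2b profile provisional. Clonal complex 2 isolates with the full 4b pattern can stand as 4b.

2. Accept a 1/2b profile if independent typing places the isolate in an established 1/2b clone, such as ST5.

3. Confirm the others, patients first. She can sequence them and cluster them with references of known serotype by core-genome multilocus sequence typing, ignoring the software's PCR-serogroup field. Alternatively, she can use agglutination or ELISA with O antisera to separate 4b from 1/2b and H antisera to separate 1/2a from 1/2b. Both routes correct the error. Sequencing can be expensive, whereas agglutination is slow and sometimes difficult to read.

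4. If she cannot confirm them all, serotype a sample of single-colony cultures with the 1/2b profile from each source. Include known 1/2a, 1/2b and 4b controls, and repeat the test if they fail. This shows whether the sampled isolates are misassigned, though not why.

5. If any types as 4b or 1/2a, use that result and confirm the rest. If none does, keep the PCR as a screen, bearing in mind that a sample can miss uncommon clones.

She should go ahead with these changes and report every unverified case as "1/2b PCR profile, serotype unconfirmed."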